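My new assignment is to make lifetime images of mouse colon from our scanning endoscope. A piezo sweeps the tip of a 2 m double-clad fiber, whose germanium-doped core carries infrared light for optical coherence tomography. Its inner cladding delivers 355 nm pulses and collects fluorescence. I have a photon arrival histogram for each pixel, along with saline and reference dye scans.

Each histogram accumulates photons from two places. The fiber fluoresces mainly at its launch end, and colon emission follows about 20 ns later, after the round trip. Their colors overlap, and pooling them would shorten my lifetimes. I will keep only the bins from the intervening valley through five to seven lifetimes, subtract the baseline, and take their centroid. Subtracting the dye's gated centroid and adding its known lifetime gives each pixel's value. Since this is unproven on our endoscope, I will first confirm that saline is flat across those bins.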